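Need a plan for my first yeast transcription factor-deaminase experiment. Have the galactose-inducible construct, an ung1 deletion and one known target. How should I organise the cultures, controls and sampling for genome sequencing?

Run a small time course on your known target first, then sequence genomes at the earliest time that gives clear editing above the control.

1. Put the fusion, a nuclear-localised deaminase-only construct and empty vector into the ung1 strain. Deaminase alone is the key comparison, because active promoters and tRNA genes attract background editing.

2. Take three independent transformants of each and keep them on glucose to repress expression. Freeze stocks early, since ung1 strains accumulate mutations.

3. Grow overnight at 30°C in selective medium with 2% raffinose, as residual glucose delays induction. Dilute to an OD600 of about 0.2, save a starting pellet and add 2% galactose. Include whatever condition activates your factor.

4. Collect about 5 OD units at 6, 24 and 48 hours, diluting to maintain growth. Record doublings and save pellets for a Western, since unequal growth or expression can skew the comparison.

5. Amplify the known target and an unbound region with a uracil-tolerant polymerase. Sanger will show editing above roughly 5 to 10%, while anything lower needs amplicon sequencing.

6. If individual sites reach about 10% or more, sequence all nine cultures at your chosen time, using paired 150 bp reads at 100 to 200-fold coverage. Include the starting samples at about 30-fold to exclude existing variants.

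7. Call targets from clusters of C-to-T and G-to-A changes that recur across fusion replicates and exceed the deaminase-only control.

If editing is only a few percent, bulk sequencing will miss much of it. Passage in galactose for several more days, then plate on glucose and sequence perhaps 10 to 20 clones per construct at 30-fold. Clones give unambiguous calls, though that number will mainly reveal strong targets. If the known target stays unedited despite good expression, move the deaminase to the other terminus.

Before starting, check that your strain grows on galactose. Common two-hybrid strains lack GAL4 and will not induce.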